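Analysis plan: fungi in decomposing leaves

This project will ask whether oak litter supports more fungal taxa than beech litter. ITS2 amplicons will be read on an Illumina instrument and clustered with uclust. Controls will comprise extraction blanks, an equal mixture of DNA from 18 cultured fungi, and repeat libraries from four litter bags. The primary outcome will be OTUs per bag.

Filtering will begin permissively, and an exact count of 18 in the mixture will not be a target. A threshold high enough to force that count could remove poorly amplified or uncommon fungi. Bacterial 16S mocks sequenced by Illumina can retain several times their true richness after QIIME 1 uclust, ChimeraSlayer and light filtering. Because that finding concerns another marker, we will first test our own workflow.

OTUs will need three reads and then 0.005% of the study total to be retained provisionally. We will match them against the 18 cultures, allowing for ITS variation within a strain. If the mixture is severalfold too rich, unmatched OTUs will be screened for chimeras and compared with the blanks and litter libraries for contamination. We will then substitute a denoiser and reassess the mixture before touching the threshold.

Next, thresholds of 0.001%, 0.005% and 0.025% will be compared with tree species concealed. We will reject any that excludes a cultured fungus or an apparently genuine sequence shared by repeat libraries.

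The oak and beech comparison will use the permissive filter, with a rarefied confirmation, unless the repeat libraries show that a stricter one mainly removes erratic detections without altering the answer.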